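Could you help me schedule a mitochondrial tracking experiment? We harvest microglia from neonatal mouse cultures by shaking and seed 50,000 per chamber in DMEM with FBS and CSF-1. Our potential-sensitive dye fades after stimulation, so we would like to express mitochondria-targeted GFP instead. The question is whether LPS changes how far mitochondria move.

Buy the reporter as single-stranded AAV-DJ under CBh, and image two days after adding it, within four days of seeding. This catalogue capsid gives modest, uniform expression in cultures like yours, so a week's incubation, a specialized capsid or mRNA should be unnecessary. Multiply cell number by 5 × 10^4 genomes and divide by titer, which gives 2.5 µL per chamber at 10^12 genomes/mL. Not every lab succeeds, so first test threefold higher and lower doses too. Inflammatory markers should stay flat with virus alone, but confirm that by qPCR.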